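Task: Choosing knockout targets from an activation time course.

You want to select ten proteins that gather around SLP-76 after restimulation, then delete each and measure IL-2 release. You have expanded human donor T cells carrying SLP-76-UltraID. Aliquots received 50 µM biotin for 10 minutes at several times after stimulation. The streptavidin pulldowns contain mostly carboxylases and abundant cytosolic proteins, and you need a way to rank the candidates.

Likely cause: The fusion may have labeled almost nothing. Carboxylases carry biotin naturally, and a pulse suited to cell lines can fail in expanded primary T cells. Ranking these lists risks spending your knockouts on background.

Remedy: Repeat the labeling with about tenfold more biotin, applied for hours.

1. Verify that the construct responds to the short pulse in a cell line and is expressed in your T cells. If both hold, suspect the incubation conditions.

2. Transduce about 20% of the cells to limit overexpression, and sort on the reporter.

3. Retain normal biotin-containing medium. Depletion can cause stress that would confound an activation experiment.

4. Establish a signal using 500 µM biotin for 16 hours at 37°C. Use an aqueous stock, since a 50 mM DMSO stock contributes 1% solvent. Wash out free biotin thoroughly before lysis.

5. In the same pilot, cross 50 and 500 µM with 2 and 16 hours. Run untransduced cells and an inert fusion of similar size, all with and without added biotin and at matched activation states.

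6. Accept the mildest condition that clearly exceeds the no-addition lane and looks different from the inert fusion. Make sure it leaves viability, CD69 and cytokine production unchanged.

7. For the time course, label separate cultures in successive windows, starting with 500 µM for about 2 hours each. An overnight incubation would merge early and late neighbors. Switching to APEX for speed is risky because its peroxide step can kill primary T cells.

8. Analyze total lysates so that increased abundance is not mistaken for recruitment.

9. Require enrichment of known partners such as GADS, repeat the screen, and draw your targets from recurring hits. Overlap may be modest.

Limits: Support for these values is narrow, and the minimum time is unknown. Let your own pilot settle the final conditions.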